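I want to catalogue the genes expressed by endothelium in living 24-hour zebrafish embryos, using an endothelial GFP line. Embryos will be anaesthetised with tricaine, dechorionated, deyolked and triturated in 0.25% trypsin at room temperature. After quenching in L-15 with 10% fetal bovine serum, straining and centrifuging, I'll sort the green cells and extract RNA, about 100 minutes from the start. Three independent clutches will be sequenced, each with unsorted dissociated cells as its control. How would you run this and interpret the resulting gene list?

I keep coming back to what the cells are doing during those 100 minutes. Zebrafish develop at about 28 °C, so room temperature leaves transcription running well. The cells are torn from their neighbours and matrix, sheared, and then given serum, itself a strong inducer of immediate early genes. Those transcripts can rise manyfold within 15 to 30 minutes. I'd therefore expect fos, jun, egr1, atf3 and probably heat shock genes to appear prominently, even if they were barely expressed in the embryo.

Would the unsorted control remove them? It would cancel the shared response in an enrichment ratio, but those genes would still sit in a catalogue of expressed transcripts. Endothelium may also respond more strongly than the average embryonic cell, and only the green cells pass through the sorter, so some induced genes could look endothelium-enriched. All three clutches would reproduce the effect. It is unlikely to erase cell identity, but it is easily large enough to add false entries.

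I'd run the preparation with actinomycin D present from before dissociation, keep everything ice-cold after trypsin, and sort live GFP-positive singlets straight into lysis buffer. From each clutch I'd also lyse intact embryos immediately. Comparing these with time-matched unsorted cells flags handling-induced genes, although unequal cell recovery also contributes to that difference and a response confined to endothelium may be diluted out.

As planned, I'd expect a real endothelial core, including kdrl, cdh5 and fli1a, mixed with a reproducible minority of handling-induced genes that the existing control cannot identify. I'd read that as the profile of isolated endothelial cells. Before assigning any stress, immediate early or flow-responsive gene to the living embryo, I'd confirm it by in situ hybridisation in promptly fixed embryos, or by endothelial tagged-ribosome pulldown from snap-frozen ones.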